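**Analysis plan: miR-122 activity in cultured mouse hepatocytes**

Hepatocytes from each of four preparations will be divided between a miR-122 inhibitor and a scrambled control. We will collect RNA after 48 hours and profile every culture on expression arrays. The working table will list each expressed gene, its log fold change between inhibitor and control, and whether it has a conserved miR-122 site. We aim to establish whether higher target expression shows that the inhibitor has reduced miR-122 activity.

Raised targets are uninformative about scarcity when they are compared with other genes inside one profile, where features such as long, GC-poor 3′UTRs may account for their level. Here each gene is compared with itself in control cells, so its baseline level cancels and that concern does not apply.

We will therefore use the standard analysis. A one-sided Wilcoxon rank sum test will ask whether target fold changes exceed those of expressed genes lacking a site. A selective upward shift will be interpreted as relief from miR-122 repression.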